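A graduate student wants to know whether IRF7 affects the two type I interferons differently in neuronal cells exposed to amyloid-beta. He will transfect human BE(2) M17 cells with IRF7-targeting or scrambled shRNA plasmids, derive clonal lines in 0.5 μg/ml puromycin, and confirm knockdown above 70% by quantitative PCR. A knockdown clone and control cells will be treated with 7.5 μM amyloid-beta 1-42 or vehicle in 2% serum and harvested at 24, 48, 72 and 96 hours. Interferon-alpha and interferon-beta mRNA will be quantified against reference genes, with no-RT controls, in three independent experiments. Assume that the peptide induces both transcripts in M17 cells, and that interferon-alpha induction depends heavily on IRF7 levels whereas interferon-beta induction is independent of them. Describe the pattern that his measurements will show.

Let's ask what separates the knockdown cells from the controls besides IRF7. Scrambled cells share the plasmid backbone, hairpin expression and puromycin selection, so those effects should largely cancel. Clonal history does not cancel. Dividing by each line's own vehicle removes baseline differences, but leaves differences in responsiveness, and three experiments on one clone repeat the same quirks.

How large would a quirk have to be? To hide the alpha effect, it would have to compensate for losing over 70% of a transcription factor's message when induction depends heavily on that factor. To spoil the beta result, it would have to substantially alter peptide sensing or shared signalling. Modest amplitude differences between clones are plausible, but an insertion or inherited variant that drastic is the less likely outcome. We also have beta as an internal check, since a generally unresponsive clone would lose both transcripts.

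Could residual IRF7 rescue alpha? IRF7 is interferon-inducible, so intact beta signalling may raise it over time. But the hairpin keeps acting, and control cells get the same boost, so we expect the gap to persist.

We should therefore see both transcripts rise over vehicle in control cells. In the knockdown clone, interferon-alpha induction will be markedly blunted, though probably not abolished, while interferon-beta rises about as much as in controls. The alpha gap should be clearest wherever the control response peaks between 24 and 96 hours. A second clone or rescue would strengthen the attribution to IRF7.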